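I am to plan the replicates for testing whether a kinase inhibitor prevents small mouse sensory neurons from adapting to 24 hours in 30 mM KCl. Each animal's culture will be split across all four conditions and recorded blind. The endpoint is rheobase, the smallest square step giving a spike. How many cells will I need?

Differences between animals are the obvious worry, but splitting each culture balances those. What bothers me is an endpoint that a weakened cell can still reach. If a fraction of normal activity suffices, the output barely registers a loss. Kidney cells keep their Fas gene fully induced under an interleukin-1 blocker, probably because the residual signal is plenty.

My equivalent is the sodium current left to fire one onset spike. KCl alone may seem inert, leaving the inhibitor nothing to prevent. I'd normally avoid ramps because they inactivate sodium channels, but that is probably why they detect this adaptation.

So I'll calculate numbers from a pilot of ramp rheobase and the fraction responding. Every cell gets 1 s ramps up to 1 nA, plus steps out to four times rheobase. Cells that fire only to steps will count toward my sample, censored at the ceiling, and won't be replaced.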